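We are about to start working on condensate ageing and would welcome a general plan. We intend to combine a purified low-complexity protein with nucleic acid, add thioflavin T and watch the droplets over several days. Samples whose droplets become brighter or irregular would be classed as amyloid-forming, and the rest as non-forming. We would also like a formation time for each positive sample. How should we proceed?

Your non-forming class is defined entirely by droplets looking the same. Purified TIA-1 with single-stranded DNA would land in that class even though it forms amyloid. Whether other condensates behave that way is unsettled, so test yours with measurements independent of appearance.

Record bulk thioflavin T fluorescence from mixing. Include a blank of dye and nucleic acid and, ideally, a variant that condenses without making fibrils. Where the signal clearly outgrows the controls and plateaus, report the time to half of that increase across independent preparations, giving each phase its own value if there are two.

Next, examine fresh and aged samples by negative-stain electron microscopy. If that conflicts with the fluorescence, bring in another assay before classifying.

Photograph droplets at constant, non-saturating settings, but use the images for timing only after showing that they follow fibril formation. Drop brightening and irregularity as requirements, even within a combined score. Class a sample as amyloid-forming when its bulk signal rises and new fibrils appear, and take its time from the curve.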